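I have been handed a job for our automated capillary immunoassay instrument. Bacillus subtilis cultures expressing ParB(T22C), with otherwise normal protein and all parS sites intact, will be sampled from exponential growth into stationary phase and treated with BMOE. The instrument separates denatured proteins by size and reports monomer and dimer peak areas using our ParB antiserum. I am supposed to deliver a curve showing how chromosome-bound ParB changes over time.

A hasty curve would say that almost nothing is bound at any time. Much of the localized ParB apparently has an open gate, so I expect dimer near background, whichever instrument reads it. Switching to E78Q would mislead me too, because it closes largely without parS.

I need to measure association itself. At each time point I will run anti-ParB ChIP-qPCR on hydrolysis-proficient cells, dividing recovery by input at each parS site, its flanks and a distant locus. A strain lacking parS will set the baseline, and I will plot relative occupancy.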